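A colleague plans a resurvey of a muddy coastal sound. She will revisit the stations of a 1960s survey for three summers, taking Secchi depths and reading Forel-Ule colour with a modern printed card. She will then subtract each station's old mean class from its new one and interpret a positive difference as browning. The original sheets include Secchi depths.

Pairing stations does not ensure that both surveys used the whole scale. Old coastal series can lack classes 12-21 despite turbidity, though evidence is sparse. She should count, for each survey year, the samples with Secchi depths of 2 m or less and how many reach class 12.

If many old turbid samples include almost none, she should seek equipment records, because either unused brown standards or greener water could be responsible. Without an answer, she should leave the colour difference unresolved and compare Secchi depths, claiming only a result about clarity.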